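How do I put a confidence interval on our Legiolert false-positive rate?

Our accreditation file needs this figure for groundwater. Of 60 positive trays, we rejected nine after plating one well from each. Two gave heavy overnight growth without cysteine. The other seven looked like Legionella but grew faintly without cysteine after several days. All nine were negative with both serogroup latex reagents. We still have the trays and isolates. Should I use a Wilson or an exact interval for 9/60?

Wilson is fine, but your numerator matters far more, and it isn't established yet. Those seven match a pattern that real L. pneumophila can show: typical colonies, weak growth without cysteine, and no reaction with serogroup 1 or 2–14 latex. You may be charging Legiolert with your confirmation tests' errors. Reclassify them as presumptive. Replating won't decide it, because the growth can persist.

Test all nine by mip qPCR. Centrifuge 1 mL of well fluid (13,000 × g, two minutes), resuspend in 200 µL of water, heat (95°C, ten minutes), and add 1 µL per 10 µL reaction. MALDI-MS also works if at least one of two replicates identifies the species with a score above 2.00.

Count a tray as false only if its other positive wells and any positive dilutions fail too, ideally with MALDI-MS naming the responsible organism. Check your 51 accepted trays as well, since latex positives can be wrong.

Then calculate the interval on false trays divided by 60, listing unresolved trays separately. Evidence on these atypical isolates is narrow, so let testing decide how many of your seven are real.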